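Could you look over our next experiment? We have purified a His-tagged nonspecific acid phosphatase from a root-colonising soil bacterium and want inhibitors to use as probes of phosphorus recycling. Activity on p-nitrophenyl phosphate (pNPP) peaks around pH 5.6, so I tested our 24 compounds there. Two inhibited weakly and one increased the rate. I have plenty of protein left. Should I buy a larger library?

Retest the same 24 at both acidic and mildly alkaline pH before buying anything. The pH that gives the fastest turnover need not reveal inhibition best, and a compound that looks inert or stimulatory there may inhibit at pH 8.

1. Make 50 mM sodium acetate at pH 5.6 and phosphate-free Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Include your soil's pH if it differs.
2. Run time courses with 15 nM enzyme and 1 mM pNPP to find the linear range in each buffer. If pH 8 is slow, use more time or enzyme rather than abandoning it.
3. Test all compounds in every buffer at 100 µM, with replicates. Add 1 mM for likely weak binders that dissolve.
4. Transfer timed 60 µL samples into 100 µL of 3 M NaOH and read at 405 nm. Without this quench, nitrophenol colour differs between buffers.
5. Subtract enzyme-free blanks and divide each rate by the vehicle rate in the same buffer. Retain any compound that repeatedly inhibits beyond control scatter in any buffer, and note which. Never average across pH.
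6. Give your stimulator a dose series at each pH. Also check tag-free protein and run size-exclusion chromatography, because a tag can alter assembly and ligand response.
7. At the inhibitory pH, vary substrate (S) and inhibitor (I), and compare v = Vmax·S/[Km(1 + I/Ki) + S] with other inhibition models. Measure Km at each pH, since that alone can shift percentage inhibition. Repeat in a second buffer, then favour that pH for further work.

The switch from stimulation to inhibition has little evidence behind it and no established cause, so your enzyme may not show it. This rescreen will tell you. Drop only the compounds that inhibit nowhere.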